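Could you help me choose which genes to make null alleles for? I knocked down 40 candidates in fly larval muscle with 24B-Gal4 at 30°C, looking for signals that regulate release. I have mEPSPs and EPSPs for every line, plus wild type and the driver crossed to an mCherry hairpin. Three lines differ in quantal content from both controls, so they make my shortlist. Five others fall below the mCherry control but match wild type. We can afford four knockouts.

Put those five back in contention. At this temperature, a muscle driver can itself cut quantal size by about a third, prompting roughly 50% more release. Blocking that compensation returns quantal content toward wild type, so your filter could reject your best genes.

Rerank every line against the mCherry control, looking for similar or smaller mEPSPs with reduced EPSP/mEPSP ratios. These effects are not established for RNAi, so check that control's offset from wild type. Before ordering knockouts, rerecord candidates reared at 25°C with knockdown verified, because heat plus impaired receptors can also abolish compensation.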